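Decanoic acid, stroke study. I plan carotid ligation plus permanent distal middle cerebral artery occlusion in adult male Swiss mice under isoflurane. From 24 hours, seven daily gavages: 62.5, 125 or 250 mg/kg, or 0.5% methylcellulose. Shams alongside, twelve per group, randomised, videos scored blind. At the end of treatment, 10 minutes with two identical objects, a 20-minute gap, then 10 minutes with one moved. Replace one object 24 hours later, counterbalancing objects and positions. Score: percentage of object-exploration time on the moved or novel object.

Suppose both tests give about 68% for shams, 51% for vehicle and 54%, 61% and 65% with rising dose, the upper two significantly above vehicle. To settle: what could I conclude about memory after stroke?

The score begins with what a mouse learns while exploring the identical objects. That information must survive the delay, guide a choice and become a share of exploration time. Decanoic acid could intervene at the first step by changing activity, since a mouse that barely investigates has little to remember. At the test, however, a general change in activity scales time at both objects and largely cancels. To turn 51% into 65%, vehicle mice would need to explore so little that they failed to learn or to sample both objects. That is unlikely with ten-minute sessions a week after a distal occlusion, which usually leaves mice quite mobile. The percentage discards total exploration time, but the videos retain it.

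Information could also be lost on the way in, because cortical injury can impair whisker sensation and carotid ligation can affect one eye. These deficits are mainly one-sided, and a freely moving mouse can approach from any direction. Counterbalancing prevents a side preference from consistently favouring the target, so this is unlikely to produce the same graded pattern in both tasks.

Finally, the memory is formed and retrieved around the end of dosing, when the compound or its metabolic effects may persist. Better performance could therefore reflect either recovery or ongoing support of memory. This limits claims about mechanism and durability, but the improvement would be real in either case.

The results would support the conclusion that stroke impaired 20-minute object-location memory and 24-hour object recognition, leaving vehicle mice near the 50% chance level, and that decanoic acid started a day later improved both in a dose-related way. The benefit is supported at 125 and 250 mg/kg, with the highest dose approaching sham performance. Exploration totals should accompany the scores, and a claim of lasting recovery would require testing after washout.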